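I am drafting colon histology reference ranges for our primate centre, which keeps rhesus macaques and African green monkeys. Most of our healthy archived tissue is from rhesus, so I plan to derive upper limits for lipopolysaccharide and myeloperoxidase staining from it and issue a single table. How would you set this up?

Build a range for each species. Healthy male green monkeys, in one captive population at any rate, stain like some rhesus with chronic SIV despite largely intact epithelium and almost unstained axillary nodes, so rhesus limits could flag normal animals.

Stain uninfected colon from both species beside known damaged colon in one batch, with negative controls, identical imaging and blinded scoring. Consider merging ranges only if both are similarly low and well below the damaged tissue.

Draft two tables, and direct users to weigh any excess alongside epithelial breaks and microbial spread to nodes.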